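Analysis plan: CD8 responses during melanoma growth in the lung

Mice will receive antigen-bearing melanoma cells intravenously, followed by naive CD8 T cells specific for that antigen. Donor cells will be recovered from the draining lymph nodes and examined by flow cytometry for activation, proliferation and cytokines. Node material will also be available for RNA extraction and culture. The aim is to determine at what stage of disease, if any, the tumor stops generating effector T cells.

The natural first analysis compares transfer one day after seeding with transfer in advanced disease, and attributes any decline to progression. However, the early response is probably driven by dying injected cells. Within about a week, small nodules may already support recognition with little effector function, despite clean nodes. Our primary analysis therefore concerns established tumors before invasion.

1. Transfers will take place at day 1, at an established stage before invasion, and after invasion, provisionally days 7 and 14. Day 1 serves only as the positive control, and unchallenged recipients define baseline. Harvest intervals will be identical throughout.

2. A stable, noninvasive line carrying the same antigen will follow the same schedule, to test whether growth or spread is necessary.

3. Node status will be determined at harvest and, in companion mice, at transfer. We will normalize a tumor-specific transcript to a housekeeping gene by quantitative PCR, with the threshold taken from unchallenged nodes. Spikes of 1 to 1,000 tumor cells will establish sensitivity, aiming for about ten per million. Culture outgrowth will provide confirmation. Nodes positive at harvest will count as invaded.

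4. Recognition will be scored as donor CD69 expression at 24 hours. Function will be scored in parallel animals as intracellular IFNγ five days after transfer, following five hours with peptide. Each mouse is one observation.

5. Low IFNγ with baseline CD69 will suggest ignorance. Low IFNγ with CD69 matching the positive control will suggest incomplete differentiation, provided dye dilution confirms division and IL-4, IL-5, IL-9, IL-10 and IL-17 reveal no alternative fate.

6. A defect in persistently clean nodes will show that invasion is unnecessary. A defect with the stable line will show the same for progressive growth. Neither identifies the mechanism.

The supporting evidence is narrow and other laboratories report mixed outcomes, so a pilot will first check this pattern in our model.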